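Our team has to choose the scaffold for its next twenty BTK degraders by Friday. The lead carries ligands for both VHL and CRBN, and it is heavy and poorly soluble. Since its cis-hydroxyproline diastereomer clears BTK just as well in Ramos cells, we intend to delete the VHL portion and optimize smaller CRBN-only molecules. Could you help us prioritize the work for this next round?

First find out what deleting that portion would cost. The diastereomer could be keeping pace through higher intracellular exposure and its working CRBN arm, even if the lead relies heavily on VHL.

Compare the lead itself in wild-type and VHL-knockout Ramos cells. For Friday, substitute pretreatment with 20 µM VH298, validated against a VHL-only degrader. Also measure both compounds' live-to-lysed CRBN engagement IC50 ratios. A lower ratio for the diastereomer, with equal lysed values, suggests better exposure.

If losing VHL spares both rate and potency, proceed with smaller molecules. Otherwise, retain dual-ligase designs.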